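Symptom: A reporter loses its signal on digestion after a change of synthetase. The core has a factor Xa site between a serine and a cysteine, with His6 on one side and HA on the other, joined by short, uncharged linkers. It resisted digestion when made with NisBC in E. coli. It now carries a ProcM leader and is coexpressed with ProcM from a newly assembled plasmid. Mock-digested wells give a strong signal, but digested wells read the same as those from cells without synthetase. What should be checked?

Check whether the new plasmid supplies active ProcM.

After a change of synthetase, the tags deserve a look, because they are part of the substrate. Highly charged FLAG near the ring can suit NisBC yet prevent cyclization with ProcM, making a working enzyme seem inactive. This core already has HA and His6, the preferred starting pair for ProcM, and its linkers are uncharged. There is no tag exchange to make, so follow the ordinary checks.

1. Sequence the synthetase plasmid and the precursor, including the new leader junction. Confirm that induced cells contain soluble, full-length ProcM.
2. Coexpress ProcM with one of its natural precursors under the same conditions. This tests the enzyme independently of your design.
3. Purify the natural peptide and the reporter, and measure their masses. Each dehydration removes 18 Da.
4. Examine any dehydrated products by fragmentation. Ring closure leaves the mass unchanged, so intact mass cannot establish it.
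5. If the natural precursor is unmodified, correct the plasmid or the expression conditions. If it is modified and the reporter is not, revisit the ring design. If both contain the expected rings, check the digestion conditions and look for cleavage outside the ring.
6. Repeat the assay after the correction, capturing by one tag and detecting the other. Percent resistance is 100 times the digested signal divided by the mock-digested signal.
7. Set the background with a culture lacking synthetase and with separate alanine replacements of the serine and cysteine. Also test threonine in place of serine. Dehydrated threonine is less prone to spontaneous cyclization, so reduced but persistent resistance supports enzymatic closure.

Consider the fault resolved when resistance clearly exceeds background and fragmentation confirms the ring. If the peptide will be used as a fusion, repeat the measurement in that format.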